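Dear colleague,

A requirement modelled on the best-known examples tends to fail the real examples that look different. Drug hunters find binding pockets by counting where simulated probe molecules gather. A minimum count borrowed from soluble proteins rejects many true regulatory pockets in membrane receptors, probably because other sites compete for probes and each pocket's share is divided among adjacent spots. Any borrowed standard can exclude cases this way. Now to your plan.

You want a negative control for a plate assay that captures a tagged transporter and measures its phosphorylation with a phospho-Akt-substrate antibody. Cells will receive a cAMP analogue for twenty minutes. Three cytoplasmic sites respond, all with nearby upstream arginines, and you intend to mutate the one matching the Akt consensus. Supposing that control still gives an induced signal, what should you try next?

The consensus is your minimum count, and the other two sites are the rejected pockets. Ignoring them, you could mistake real phosphorylation for assay background and subtract it. Unlike pockets, though, these candidates shouldn't be ranked, because motif fit won't tell you their shares.

This antibody can bind PKA-type sites that have no −5 arginine, so a persistent signal is what I would expect. Add the other substitutions to your mutant, separately and together. Blot each beside wild type, with and without the analogue, correcting for recovered transporter. Adopt a combination whose induction reaches background, once you have confirmed that it still transports and is captured normally on the plate.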